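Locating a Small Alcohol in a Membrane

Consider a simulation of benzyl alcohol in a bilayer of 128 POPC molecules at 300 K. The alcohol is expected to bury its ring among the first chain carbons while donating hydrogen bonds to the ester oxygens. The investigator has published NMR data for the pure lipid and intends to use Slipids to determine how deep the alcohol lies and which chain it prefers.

Depth is only as reliable as its landmarks. Although the 2020 update describes headgroups and glycerol better, it places both esters at one depth and makes sn-1 order errors about fourfold larger, with area per lipid unchanged. Begin with the original parameters, and validate both versions without solute. Compare each upper-chain hydrogen's S = ⟨3cos²θ − 1⟩/2 with NMR, where θ is the C–H angle to the bilayer normal. Differences above 0.02 within sn-1 C2 or C3 are spurious. Confirm that the sn-1 ester lies deeper. Because that expectation rests on structural reasoning, check any chain preference under both versions.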